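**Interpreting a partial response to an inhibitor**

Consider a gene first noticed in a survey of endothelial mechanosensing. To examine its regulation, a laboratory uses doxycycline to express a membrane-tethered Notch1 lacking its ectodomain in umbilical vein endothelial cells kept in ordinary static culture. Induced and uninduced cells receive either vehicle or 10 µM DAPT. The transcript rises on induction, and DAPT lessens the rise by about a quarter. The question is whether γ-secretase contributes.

A reduction of this size is ambiguous when cells are stimulated with Yoda1, because DAPT can also diminish the calcium entry that Yoda1 evokes by about 30%. In the present case, the signal begins with a truncated receptor that is already a substrate for γ-secretase. It needs neither Piezo1 opening nor ADAM10 cleavage, so the conventional analysis is appropriate and calcium recordings are unnecessary.

Express all four groups relative to uninduced cells in vehicle. Subtract uninduced from induced expression separately for vehicle and DAPT, then calculate:

Fraction inhibited = 1 − (rise with DAPT / rise with vehicle)

Obtain this value for each independent culture and report its mean and uncertainty. The routine controls still apply. Confirm that the construct is expressed comparably with and without DAPT, that doxycycline does not induce the gene in parental cells, and that cleaved Notch1 falls. Residual cleavage would make the fraction an underestimate of the enzyme's contribution.

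With these controls satisfied, a reproducible reduction supports the usual conclusion that γ-secretase activity contributes to the induction.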